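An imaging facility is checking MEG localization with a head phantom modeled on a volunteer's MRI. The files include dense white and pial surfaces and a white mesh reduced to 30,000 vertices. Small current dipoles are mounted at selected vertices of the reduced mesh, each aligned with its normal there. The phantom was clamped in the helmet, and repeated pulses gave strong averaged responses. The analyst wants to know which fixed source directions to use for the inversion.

The usual approach fixes dipoles along the decimated white-surface normals, and its flaw in living cortex is that columns need not cross that boundary perpendicularly. The remedy follows from how the signal forms.

A source at w, with strength s and unit direction u, produces sensor data y = sG(w)u + noise, where G holds the fields of three orthogonal unit dipoles. A model that assumes direction n can only scale the pattern G(w)n. At equal strength, the mismatch is sG(w)(u − n). Because ‖u − n‖ = 2 sin(θ/2), this mismatch tends to grow with the angle θ between them, and it matters once it stands out from the noise. For clean evoked data, that takes roughly 15°, a thinly supported figure that can be checked by inverting simulations with rotated dipoles.

Full-resolution or patch-averaged white normals move n by only about 10°, so no gain should be expected from them. A column runs from white matter to pia, which suggests estimating u as (p − w)/‖p − w‖, with p the corresponding pial vertex. This link vector lies about 25° from the normal, enough to matter in a real brain.

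Here, however, the dipoles were mounted along the reduced mesh's own normals. Thus u = n by construction, and the mismatch vanishes to within mounting tolerance. The pial file has no bearing on the currents, and link vectors would introduce error. The analyst should proceed as usual.

1. Co-register the reduced mesh to the sensors and place sources at its vertices.
2. Assign the same unit normals that were used to build the phantom.
3. Compute each lead field as G(w)n, with a conductor model suited to the phantom.
4. Invert the averaged responses.
5. Report the distance between each recovered peak and its mounted dipole.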